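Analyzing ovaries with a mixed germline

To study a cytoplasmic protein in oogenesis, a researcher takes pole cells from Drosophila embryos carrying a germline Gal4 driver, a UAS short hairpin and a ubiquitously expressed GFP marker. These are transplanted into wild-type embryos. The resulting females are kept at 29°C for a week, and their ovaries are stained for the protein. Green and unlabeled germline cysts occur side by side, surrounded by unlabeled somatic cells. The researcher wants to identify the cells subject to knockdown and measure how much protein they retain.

Treat the green cysts as the knockdown population and the unlabeled cysts as internal controls.

That choice would need more care in a fly whose every cell carried the driver and hairpin. In such animals, weak or earlier Gal4 activity can deplete protein where no reporter is visible, as with cap cells under c587. In this experiment, the hosts are wild type. Their cells contain neither Gal4 nor the hairpin construct, and so cannot have expressed them at any stage. Hairpin silencing in flies is essentially cell autonomous, and the GFP marks donor origin independently of Gal4. The standard comparison is therefore appropriate.

1. Image GFP, DNA and the target protein at fixed settings, avoiding saturation.

2. Classify each cyst as donor or host by its GFP. Treat the cyst as one unit, because its cells share cytoplasm through ring canals.

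3. Pair donor cysts with host cysts of the same stage in the same ovary, at similar imaging depths. Protein abundance often changes as cysts mature.

4. Measure mean cytoplasmic intensity in each, and estimate background from an appropriate negative staining control.

5. Calculate the fraction remaining as (donor intensity − background) / (host intensity − background).

6. Average the pairs within each female, and use females as the biological replicates.

7. Apply the usual specificity controls. An independent hairpin tests for off-target effects, and donors with an irrelevant hairpin test for effects of transplantation or genetic background.

In the summary drawing, shade the donor germline at the stages where staining is reduced. Leave host germ cells, cap cells, escort cells and follicle cells unshaded. A defect specific to the targeting hairpins can be attributed to knockdown in the donor germline, with no separate survey of driver activity in the surrounding soma.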